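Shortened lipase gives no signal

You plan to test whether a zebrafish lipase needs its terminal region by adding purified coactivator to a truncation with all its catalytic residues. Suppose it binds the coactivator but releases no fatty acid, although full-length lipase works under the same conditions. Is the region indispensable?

Ordinarily one trusts the binding and full-length controls, but both can pass while mixing misleads. This is known for tailless ExoS catalytic domain from E. coli, which binds 14-3-3β yet is inactive when mixed and active when co-expressed.

To see whether your lipase does likewise, produce truncation and coactivator in the same cells and isolate them together. Assay against the mixed proteins, holding strain, induction, enzyme concentration and coactivator excess constant. Use a co-expressed catalytically dead mutant to detect contamination. If co-expression alone yields real activity, drop the claim that catalysis needs the region.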